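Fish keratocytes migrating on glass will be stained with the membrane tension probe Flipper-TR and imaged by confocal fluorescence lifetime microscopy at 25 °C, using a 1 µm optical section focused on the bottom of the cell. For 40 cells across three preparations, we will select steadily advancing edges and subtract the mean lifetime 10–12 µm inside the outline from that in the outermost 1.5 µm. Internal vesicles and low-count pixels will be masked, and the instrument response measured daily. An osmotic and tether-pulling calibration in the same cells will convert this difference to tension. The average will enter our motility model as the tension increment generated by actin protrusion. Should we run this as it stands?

Vesicles, dim pixels and instrument drift are covered, so let me think about which membrane each region contains. A keratocyte lamellipodium is only about 0.1–0.2 µm thick, so a 1 µm section at the edge collects the upper and lower membranes together. Ten to twelve micrometres inward, you are likely to be reaching the cell body, where the upper membrane rises out of the section. You could be subtracting mostly glass-facing membrane from a mixture of both surfaces.

Would that matter? Flipper-TR reports lipid packing, which depends on composition as well as tension, and adherent and free membrane need not pack alike. If they differed by 0.2 ns, an equal mixture would give an apparent edge signal of about 0.1 ns with no tension gradient at all. Forty cells would only make that bias more precise.

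Perhaps the calibration rescues it? It tells you how lifetime changes when you perturb tension, but it cannot tell you whether two regions would have the same lifetime at equal tension. Any offset would simply be converted into tension units.

Suppose we kept both regions within the thin lamellipodium, then. That fixes the geometry, but the edge could still differ in composition. And protrusion can raise tension across the whole membrane, a shared rise that your subtraction cancels. Even a true spatial difference would therefore not be the increment your model needs. For that, we have to change protrusion and see what follows.

So I wouldn't run it as it stands. Since you already pull tethers, I would measure tether force in the same cells before and just after acutely arresting actin polymerisation, and estimate the increment from that paired change. Include vehicle-treated cells, and pull from blebs as a check on membrane–cytoskeleton attachment, which also contributes to tether force and may change with the drug.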